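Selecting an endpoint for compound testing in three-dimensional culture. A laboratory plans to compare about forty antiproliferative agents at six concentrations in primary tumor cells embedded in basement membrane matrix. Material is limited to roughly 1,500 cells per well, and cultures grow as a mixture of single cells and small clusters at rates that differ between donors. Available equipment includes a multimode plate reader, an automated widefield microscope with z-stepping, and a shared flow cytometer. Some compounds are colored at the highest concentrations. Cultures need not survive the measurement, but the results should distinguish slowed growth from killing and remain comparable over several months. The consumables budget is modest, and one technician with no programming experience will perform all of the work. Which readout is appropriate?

I would use a luminescent ATP assay formulated for 3D culture, such as CellTiter-Glo 3D, with a baseline measurement on the day of dosing. It is sensitive enough for 1,500 cells, captures both single cells and clusters, and needs only a spreadsheet. The baseline lets you distinguish slowed growth from net killing.

1. Seed white, clear-bottom 384-well plates with cells in about 10 µL of matrix under 30 µL of medium, keeping plates and tips cold. Fill the perimeter with PBS. Duplicates require 480 wells plus controls, or roughly 900,000 cells per donor with overage.
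2. After two or three days of recovery, read 12 baseline wells on a separate plate. Dose the rest, including matched vehicle, cell-free matrix and a killing control such as staurosporine on each plate.
3. Treat for about five days, then take brightfield z-stacks to record morphology and precipitation.
4. Add an equal volume of reagent at room temperature, shake for five minutes, and read 25 minutes later.
5. Calculate growth rate (GR) values in a spreadsheet or the online GRcalculator to correct for donor growth rates. One means unaffected growth, zero means stasis, and negative values mean net loss. If controls fail to double, GR becomes unreliable, so report changes relative to baseline and vehicle.

Colored compounds can absorb the emitted light, so test top concentrations in cell-free wells spiked with ATP, which also reveals luciferase inhibition. If they interfere, gently replace the medium in all wells before reading. For comparability over months, reserve one matrix lot and include an ATP standard and a reference drug in every run.

ATP also reflects cell size and metabolism, so it can understate arrest by agents such as CDK4/6 inhibitors. Confirm those and your main hits by Hoechst and propidium iodide imaging, which also reveals death balanced by growth. Include calcein-AM to outline cell bodies and score absent or fragmented nuclei, since an occasional compound can leave cells that neither nuclear dye marks. Imaging everything would demand much more analysis, resazurin is cheaper but less sensitive and more affected by color, and flow cytometry loses too many cells during recovery.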